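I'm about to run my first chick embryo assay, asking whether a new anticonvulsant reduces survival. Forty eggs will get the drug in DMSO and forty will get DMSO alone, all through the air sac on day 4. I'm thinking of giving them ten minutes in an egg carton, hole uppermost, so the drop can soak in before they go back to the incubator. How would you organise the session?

Lay each egg on its side the moment it is sealed, and skip the soak. Those who do this work lose more early embryos when eggs remain upright after air sac DMSO, even for a few minutes, so your carton step would endanger both groups. Get the paraffin melted and a horizontal rack in place first. Hold one egg blunt end up just long enough to put 20 µl on the inner shell membrane and wax the hole, then rack it before starting another. Keep incubation horizontal, with turning, on both sides of dosing day.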